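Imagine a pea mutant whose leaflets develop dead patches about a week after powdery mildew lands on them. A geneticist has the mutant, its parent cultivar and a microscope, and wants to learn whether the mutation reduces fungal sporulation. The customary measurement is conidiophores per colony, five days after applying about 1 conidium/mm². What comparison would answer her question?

A conidiophore count records what the fungus has built up to the moment of harvest, at the dose applied. Equal counts on day five therefore leave room for a difference under other conditions.

Such a difference occurs in Arabidopsis edr2-6 infected with Golovinomyces cichoracearum. With sparse spores, fungal growth looks normal through day five, and lesions emerge around day seven. With dense spores, lesions emerge around day four, and by day seven wild type has about five times as many conidiophores per leaf area as the mutant.

What accounts for this? Mildew feeds on living tissue, so the likely explanation is that the sparse assay stops before lesions form. It is also possible that slow defenses reduce sporulation by day seven at either dose. The first explanation favors more spores and the second a longer wait. Doing both makes the design independent of which is right, and the remaining steps follow.

1. The dose must be high and shared. Inoculate mutant and parent together, starting at about 100 conidia/mm², and verify this on agar-coated coverslips among the plants.
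2. The harvest must be late. Start with day seven, and stain with trypan blue.
3. Dense colonies overlap, so the denominator must become area. Count mature conidiophores in five random 0.16 mm² fields on each of ten or more leaves per genotype. Then density = total count ÷ (number of fields × 0.16 mm²).
4. The fields must represent the leaf, so dead and vacant ones belong in that total.
5. The comparison is R = mutant mean ÷ parent mean.

These conditions come from three-week-old Arabidopsis, and their advantage is not established in pea. The geneticist should thus obtain R from the customary assay as well, with the same batch of plants and spores. If R is clearly lower after heavy inoculation and late scoring, she should adopt that assay for this mutant.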